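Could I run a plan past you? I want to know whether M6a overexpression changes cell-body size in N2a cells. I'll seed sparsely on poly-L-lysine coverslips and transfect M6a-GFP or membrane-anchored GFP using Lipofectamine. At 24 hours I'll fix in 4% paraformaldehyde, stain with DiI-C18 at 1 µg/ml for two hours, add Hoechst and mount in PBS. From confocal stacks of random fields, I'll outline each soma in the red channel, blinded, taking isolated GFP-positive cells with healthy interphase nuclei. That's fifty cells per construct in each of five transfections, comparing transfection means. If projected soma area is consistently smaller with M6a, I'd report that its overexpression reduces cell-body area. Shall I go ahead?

The measurement depends on whether the red outline represents the same boundary in both groups. DiI sits in lipid, so detergents, solvents or some mounting media could extract or redistribute it. You fix in paraformaldehyde, never permeabilize and mount in PBS, which should preserve it. Some dye may reach internal membranes, and M6a might alter staining brightness, but neither should appreciably move the outer edge. Dye transfer between touching cells matters little when you measure isolated ones.

M6a can promote filopodia and neurites, and M6a-GFP may concentrate in them. Tracing GFP could therefore give different boundaries simply because the constructs distribute differently. Your independent red outline avoids that, and confocal stacks should let you distinguish thin protrusions from the body. If membrane and cytoplasm move into processes and leave a smaller soma, that is a mechanism for your result rather than an artefact.

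I also considered which cells reach the analysis. Dying cells shrink and mitotic cells round up, but your nuclear criteria should remove most of both. Membrane-anchored GFP controls for lipofection and the general burden of a membrane-targeted fluorophore, while both groups share the same coating and fixation. Selecting healthy, isolated cells defines the population you are describing, and sparse seeding makes it unlikely to be an odd minority.

Finally, a cell can cover less glass by becoming taller without losing volume. That would matter if you were claiming reduced growth or mass, but your proposed conclusion concerns area, which is what you measure.

I am fairly confident that none of these risks undermines the comparison, so go ahead as planned. A consistent decrease would support your statement that M6a overexpression reduces projected cell-body area in N2a cells under these conditions.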